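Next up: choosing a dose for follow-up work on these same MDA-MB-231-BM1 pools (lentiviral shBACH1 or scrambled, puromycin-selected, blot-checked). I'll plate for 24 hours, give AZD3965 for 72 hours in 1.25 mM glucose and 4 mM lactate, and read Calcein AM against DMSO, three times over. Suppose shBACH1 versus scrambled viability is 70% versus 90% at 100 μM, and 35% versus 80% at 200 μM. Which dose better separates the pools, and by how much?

At 100 μM, the gap is 90 minus 70, or 20 percentage points, and shBACH1 viability is 0.78 times that of scrambled. At 200 μM, the gap is 80 minus 35, or 45 points, and the ratio is 0.44. Neither dose pushes the readout to its floor.

Unintended silencing, or changes acquired during transduction and selection, could contribute to this difference, and a blot cannot exclude them. However, the follow-up uses these same pools, so any such property carries forward. Even if it explained the whole gap, it would not change which dose separates them better. It would matter only for attributing the sensitivity to BACH1.

Both doses are also thousands of times above the nanomolar affinity of AZD3965 for MCT1, so the extra effect at 200 μM may involve other targets. Again, that limits the mechanistic claim without altering the comparison. Glucose could run low as well, since 1.25 mM supplies only about 125 nmol in a 100 μl well, which several thousand glycolytic cells could consume within a few days. This forms part of the assay condition and should be reproducible at the same seeding density and volume.

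The better dose is 200 μM, which separates the pools by 45 percentage points against 20 at 100 μM. That is 25 points more, or 2.25 times the gap, while scrambled cells retain 80% viability. The follow-up should keep the same medium, density, timing and matched DMSO concentration.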